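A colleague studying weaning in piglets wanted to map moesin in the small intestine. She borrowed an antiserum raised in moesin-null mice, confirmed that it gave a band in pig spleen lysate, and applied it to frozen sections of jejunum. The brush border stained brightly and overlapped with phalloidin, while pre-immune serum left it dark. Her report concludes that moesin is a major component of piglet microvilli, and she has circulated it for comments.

Checking a serum on a positive tissue and then trusting a plausible pattern is routine, but it never establishes that the stained cells contain the target. Brush borders are rich in ezrin, a close relative of moesin. Moesin-null mice may produce antibodies that bind ezrin despite expressing it themselves. Where moesin is scarce, even weak binding could explain the entire border, and neither phalloidin nor pre-immune serum would expose it.

The most useful addition is a blot of isolated jejunal epithelium from piglets of the same age, beside spleen, probed for moesin, ezrin and radixin. She should start with 25 µg of lysate and 2–8 ng of purified standards, adjusting to bracket the signals.

She should then assign bands and staining using separate verified knockdowns in pig intestinal cultures. Signal that survives moesin depletion and disappears with ezrin depletion points to ezrin. A cross-reactive serum can be adsorbed against purified ezrin and revalidated, including on sections, since blots do not predict behavior in fixed tissue.

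At present, the report supports only that the antiserum labels the brush border.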